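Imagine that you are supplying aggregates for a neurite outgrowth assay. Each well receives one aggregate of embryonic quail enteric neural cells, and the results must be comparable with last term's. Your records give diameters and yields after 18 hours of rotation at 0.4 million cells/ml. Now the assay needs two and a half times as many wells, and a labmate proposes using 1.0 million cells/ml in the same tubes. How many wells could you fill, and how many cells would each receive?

The size of these aggregates depends on starting density, even though they restrict their own growth. It is roughly flat from 0.17 to 0.5 million cells/ml, and above that it declines. So the tempting answer, two and a half times the wells with the same cells in each, is probably wrong on both counts.

Let's do the bookkeeping. At equal packing, cells per aggregate scale with mean cubed diameter. Pretend that diameters fall by a fifth. Each well then receives 0.8³, or about half, as many cells. These cells hardly divide, so if the same fraction is incorporated, you get 2.5/0.8³, or about five times the aggregates. You have plenty to plate, but you might mistake sparser outgrowth from smaller aggregates for a biological change.

What should you do? Stay at 0.4 million and run more tubes, keeping volume, speed, timing and cell composition as before. If you must concentrate the cells, first compare both densities across several preparations. This pattern rests on one laboratory's evidence, and my one-fifth was purely for arithmetic.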